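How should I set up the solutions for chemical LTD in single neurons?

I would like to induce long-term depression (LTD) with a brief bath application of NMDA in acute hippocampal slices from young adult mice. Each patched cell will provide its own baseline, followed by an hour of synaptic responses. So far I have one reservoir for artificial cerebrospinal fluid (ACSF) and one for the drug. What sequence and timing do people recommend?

Most people simply wash the NMDA out, but even a brief exposure can then leave some neurons irreversibly depolarized. NMDA probably lingers in the tissue while depolarization relieves magnesium block. Discarding those cells may select for resistant ones.

Add a third, primed line. Give 20 µM NMDA for three minutes, immediately follow with the antagonist APV at 100 µM for five minutes, then resume ACSF. Include 1.3 mM magnesium and 1 mM ascorbate throughout. LTD still develops unless APV arrives early. The protection has not been quantified, so count failures to repolarize in pilot recordings.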